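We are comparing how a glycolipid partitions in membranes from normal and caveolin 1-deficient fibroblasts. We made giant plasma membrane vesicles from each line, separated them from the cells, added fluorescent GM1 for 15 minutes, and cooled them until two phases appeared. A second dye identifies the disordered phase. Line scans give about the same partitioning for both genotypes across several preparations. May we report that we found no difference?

Best answer: These signals arise when probe inserts into an isolated bilayer and spreads between its phases, which happens quickly. Brief labeling becomes a problem when you ask about sorting in living cells without caveolae, where lysosomal buildup needs prolonged excess, such as 5 µM for 3 hours at 37 °C plus a 1-hour chase. Your vesicles have no endocytic traffic or lysosomes. Go ahead and report background-corrected ordered-phase intensity divided by the sum of both phases. The cellular effect varies between labs, so check it separately before discussing intact cells.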